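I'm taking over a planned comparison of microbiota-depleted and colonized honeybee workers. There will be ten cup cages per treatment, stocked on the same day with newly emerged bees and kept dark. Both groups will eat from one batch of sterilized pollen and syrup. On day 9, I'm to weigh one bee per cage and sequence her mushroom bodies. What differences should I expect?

Unequal food quality would be most people's worry, but the shared batch deals with that. I'm less comfortable treating a shared birthday as a shared stage of development. Individuals run on their own schedules, and a handful drawn from each group can differ just because more early maturers landed on one side.

So whichever treatment draws more precocious bees will tend to look lighter and more like foragers in expression. I can't predict which, and I could easily write up that accident as a gut–brain effect.

By day 8, even dark cages hold both nurse-like and forager-like workers. I should expect a modest microbiota signal beside a state signal that may involve ten times as many genes, and that is especially marked in the region I'm dissecting.

I'll take several bees randomly from each cage and classify them by cuticular hydrocarbons against hive nurses and foragers, with weights and blind hypopharyngeal gland scores as support. If colonization alters the proportions, I'll choose brains randomly and report results with and without adjustment. Otherwise, I'll match states across treatments before sequencing.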